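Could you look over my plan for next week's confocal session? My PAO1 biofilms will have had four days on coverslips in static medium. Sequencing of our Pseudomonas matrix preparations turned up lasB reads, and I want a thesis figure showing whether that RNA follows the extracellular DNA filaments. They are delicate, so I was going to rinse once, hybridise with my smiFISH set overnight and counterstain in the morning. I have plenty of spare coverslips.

Put those spares into a DNase I series before you hybridise. Perfectly preserved filaments will probably give you a blank figure, because their DNA keeps probes off the attached RNA.

Try RNase-free enzyme at 0.02, 0.05 and 0.1 mg/mL alongside buffer alone, allowing 30 minutes at 37°C. Rinse and continue as planned. Signal should strengthen as the dose rises, but the filaments will eventually fade and break, so take the first dose that labels them convincingly while they remain connected. Treat your negative controls identically, and show the buffer-only coverslip for the original architecture.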